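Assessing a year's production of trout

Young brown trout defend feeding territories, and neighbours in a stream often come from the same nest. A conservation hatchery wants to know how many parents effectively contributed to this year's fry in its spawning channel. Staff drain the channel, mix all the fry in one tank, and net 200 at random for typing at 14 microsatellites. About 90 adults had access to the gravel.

Keep the whole random sample, siblings included, and run COLONY's full-likelihood analysis with both sexes polygamous. Removing nearby kin is appropriate when dense sampling catches families on their home territories, and there an overly wide removal distance can depress the estimate. These fry were mixed before netting, so capture position says nothing about family, and sibling frequency reflects real differences in parental success. No thinning distance is needed. Report the result, with its confidence interval, as the effective number of breeders for this year's cohort.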